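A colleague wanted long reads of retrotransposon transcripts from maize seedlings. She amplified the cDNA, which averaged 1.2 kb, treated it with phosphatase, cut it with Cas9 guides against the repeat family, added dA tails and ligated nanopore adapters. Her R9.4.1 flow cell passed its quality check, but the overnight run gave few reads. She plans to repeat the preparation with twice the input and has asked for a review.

More input would also add more background ends. Phosphatase leaves their 3′ hydroxyls intact, and these apparently capture adapters that occupy pores without delivering inserts. Check her run for heavy adapter occupancy.

Before dephosphorylating, she should block 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C, heat at 75 °C for 20 minutes, and bead-purify. Adapter occupancy should nearly disappear. Digesting Cas9 after cutting should also raise yield severalfold.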